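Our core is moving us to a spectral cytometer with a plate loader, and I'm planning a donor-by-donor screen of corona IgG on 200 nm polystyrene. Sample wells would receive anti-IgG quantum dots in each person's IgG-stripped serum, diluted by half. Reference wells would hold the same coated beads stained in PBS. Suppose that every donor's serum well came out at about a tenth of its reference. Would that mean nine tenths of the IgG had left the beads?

No, you should expect about that reading with the IgG still in place. With these beads and probes, half-strength human serum cuts labelling to roughly 5–20% by hindering binding while it is there. Loosely held proteins probably mask the epitopes, though an effect on the probe is also possible. Changing the detector won't alter what binds in the well.

Add two wells per donor. For one, incubate beads in the stripped serum for an hour, wash, and stain in PBS. This well would stay dim if IgG had been removed or lastingly covered. For the other, stain in PBS, wash, and read in the stripped serum. Dimness there would suggest optical interference or shedding of bound probe. Expect both to be near the reference, which confirms hindered binding.

Match bead concentrations after washing, because each event pools many beads. Compare plateaus from probe titrations, shaken for an hour at 37 °C, and read the main wells unwashed against probe-only blanks. Then present each donor's results as probe binding in serum and in PBS.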